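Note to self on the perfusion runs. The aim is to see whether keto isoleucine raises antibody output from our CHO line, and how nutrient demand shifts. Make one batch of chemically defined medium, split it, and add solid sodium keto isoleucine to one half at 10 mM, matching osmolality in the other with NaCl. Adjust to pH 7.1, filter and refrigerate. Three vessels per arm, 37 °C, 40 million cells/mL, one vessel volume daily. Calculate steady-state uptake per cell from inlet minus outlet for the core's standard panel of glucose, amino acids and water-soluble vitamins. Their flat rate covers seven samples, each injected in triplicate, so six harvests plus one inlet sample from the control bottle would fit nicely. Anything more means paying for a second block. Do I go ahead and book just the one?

One inlet sample is enough if both feeds have the same measured composition when they reach the vessels. They come from one batch, the solid adds negligible volume, and pH and osmolality are matched, so preparation alone gives me little concern. Error in a shared inlet value would also largely cancel between arms at equal cell density and flow. Conversion of the keto acid to isoleucine by the cells is part of the result, provided I call it net uptake.

But is the supplement inert in the bottle? At a trace level it could feed the cells a little while barely altering the medium. At a high level it supplies more carbon skeleton but also becomes a reagent. At 10 mM, I have an alpha-keto acid in excess over typical cysteine levels of a millimolar or two, and far above the micromolar vitamins. Such acids can form adducts with free cysteine, and they scavenge peroxide, which could change how quickly oxidation-sensitive nutrients decay. Refrigeration slows this chemistry without stopping it, and the feed has to last through the days needed to reach steady state.

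I don't know that the bottles will diverge, but any difference would be booked as cellular demand. At one volume daily and 40 million cells/mL, an unnoticed 0.2 mM difference would appear as 5 fmol per cell per day. All three treated vessels would share that error, so it would look reproducible, and triplicate injections would not expose it. Glucose is probably safe, but I am also asking about amino acids and vitamins.

Could I still squeeze into seven? Pooling the inlets hides the very difference I need, and dropping a harvest leaves one arm with two vessels. Neither saving makes sense beside the cost of six perfusion runs.

I am confident the second block is worth buying. I'll book both and calculate each arm's uptake against its own feed, sampled at the vessel inlet during the steady-state harvest period.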